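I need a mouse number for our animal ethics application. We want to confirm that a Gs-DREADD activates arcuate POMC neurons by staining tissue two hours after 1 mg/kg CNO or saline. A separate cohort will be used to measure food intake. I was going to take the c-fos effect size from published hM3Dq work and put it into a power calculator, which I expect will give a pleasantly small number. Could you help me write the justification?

That calculation could size your study around a difference that never appears. In AgRP neurons at your dose and time, Gq-DREADD activation induces strong c-fos, whereas Gs-DREADD activation raises phosphorylated CREB (pCREB) with no detectable c-fos increase. POMC neurons need not follow suit, so you need your own estimate.

Begin with about six freely fed, receptor-expressing mice, half given CNO and half saline. Stain neighbouring sections for pCREB and c-fos, with known positive tissue for each. Calculate the percentage of receptor-positive cells stained in every mouse. Plan around pCREB if it separates the groups, and consider c-fos only if it also proves responsive in your hands.

Let d be the difference in group means and s the pooled standard deviation between mice. For 80% power at a two-sided 5% level, each group needs roughly 16 × (s/d)² animals. Use a cautious d and add one or two mice per group. Include a reporter-only CNO group, and power the food intake cohort on its own expected effect.

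Apply for six pilot mice now, with the main staining number to be set by this formula.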